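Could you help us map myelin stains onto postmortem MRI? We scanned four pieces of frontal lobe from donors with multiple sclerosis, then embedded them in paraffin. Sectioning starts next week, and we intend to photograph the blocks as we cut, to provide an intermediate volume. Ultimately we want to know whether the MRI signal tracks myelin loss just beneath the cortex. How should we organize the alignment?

Your alignment depends on photographs showing only the cut surface, and face-on views include deeper tissue. Put camera and lamp opposite each other at Brewster's angle, about 57° from normal, with a polarizer passing s-polarization. Expect faint anatomy under knife lines. Now raise just the lamp a few degrees, comparing positions on one face, since no standard offset exists. Keep the clearest anatomy without buried tissue appearing, even if stripes remain. Recheck gray/white brightness, which can flip. Then correct foreshortening with a photographed grid, register MRI to the stack in 3D, and match stains in 2D.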